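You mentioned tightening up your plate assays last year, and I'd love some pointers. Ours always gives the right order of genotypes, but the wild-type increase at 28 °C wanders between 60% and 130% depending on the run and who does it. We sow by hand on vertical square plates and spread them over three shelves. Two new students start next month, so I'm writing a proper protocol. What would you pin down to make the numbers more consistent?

I'd pin down light and actual plate temperature first, since three shelves rarely match. Measure both at plate position, then use one shelf or marked, matched positions, with every genotype on every plate.

Next, fix timing, intensity and day length together. For example, stratify for three days, grow for four at 20 °C in long days at 100 µmol/m²/s, then shift half for four, always transferring and scanning at the same hour. If you warm from germination in long days or continuous light, pilot about 10 instead, since brighter light damps young seedlings' response. Standardise the seed batch, medium volume, sucrose, seed spacing and micropore tape.

Record millimetres as well as percentages, because a 4 mm warm hypocotyl is a 60% increase over 2.5 mm but 130% over 1.75 mm. Your old data will show which temperature is wandering.

Have the students measure the same images, then run a wild-type assay alongside someone experienced, to separate tracing differences from handling.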